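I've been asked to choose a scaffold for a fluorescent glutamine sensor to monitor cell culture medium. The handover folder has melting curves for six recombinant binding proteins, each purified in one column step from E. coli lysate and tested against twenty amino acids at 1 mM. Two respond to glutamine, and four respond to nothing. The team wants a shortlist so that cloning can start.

What catches my eye is that only one column separates these proteins from a lysate full of amino acids. The silent four could be tight binders that arrived occupied. I'm tempted to argue that millimolar glutamine would stabilise them anyway, but that equilibrium reasoning can mislead: thorough dialysis can turn no response into roughly 10 °C. I'll give them four buffer changes with hard stirring, then rerun all twenty amino acids before shortlisting. I don't know how often this rescues a protein, so I'll run untreated aliquots alongside.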